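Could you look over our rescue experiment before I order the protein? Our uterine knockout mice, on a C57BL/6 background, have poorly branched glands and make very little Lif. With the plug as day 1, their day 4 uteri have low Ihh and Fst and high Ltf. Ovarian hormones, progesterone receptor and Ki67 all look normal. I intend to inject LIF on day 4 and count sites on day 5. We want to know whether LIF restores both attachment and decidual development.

I would expect day 5 to be the better injection day. Your transcripts point to a blunted progesterone response, which can leave the uterus receptive late even when hormones, receptor and proliferation look normal. LIF given before priming is complete could make a rescuable line look hopeless.

First, measure the delay. Run Ihh, Hdc, Fst and Ltf on day 4 and day 5 knockouts, with day 4 controls as the reference. Recovery of the three progesterone targets and a fall in Ltf indicate a shifted window. Don't skip this, because the day 5 schedule comes from just one line. If the targets never recover, postponing LIF probably won't help.

Second, inject when the knockouts look most like that reference. Assuming it is day 5, give 50 µg LIF intraperitoneally at 09:00. On day 6, give intravenous blue dye and collect.

Third, run vehicle-treated knockouts to day 6 as well, because an occasional female may implant by herself. Confirm attachment with COX2 staining around the embryos. Keep your day 4 group only if there is protein left to demonstrate the shift.

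Fourth, judge decidualization at equal times after attachment, comparing rescued knockouts on day 7 with controls on day 6. Normal site counts can conceal low Bmp2 and Wnt4, and vessels entering the normally avascular primary decidual zone.

Fifth, if you find those defects, use diapause to ask whether more time under progesterone corrects them. Ovariectomize knockouts and controls on the morning of day 4. Give 2 mg progesterone subcutaneously every day from day 5 until collection. On day 9, give 25 ng estradiol subcutaneously plus 50 µg LIF. Score attachment on day 10 and decidualization on days 11 and 13.

If sites and decidual markers then match controls, your knockouts can decidualize once adequately primed. Whether they can carry a pregnancy to term would remain a separate question.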